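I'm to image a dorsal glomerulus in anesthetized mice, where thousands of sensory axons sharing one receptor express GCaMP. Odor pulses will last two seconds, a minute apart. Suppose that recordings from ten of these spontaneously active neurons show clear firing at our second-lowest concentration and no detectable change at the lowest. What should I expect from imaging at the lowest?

I'd be using units observed one at a time to forecast a measurement of their sum. When many units share a small change, it accumulates faster than their independent fluctuations do, so the total can move clearly while each member seems idle.

My electrode hears one neuron, in which an extra spike passes for background. The microscope collects from a crowd of axons on every pulse. Predicting a flat trace could therefore put the threshold too high.

A single-cell null doesn't imply a terminal null. Fly terminals can reveal responses that electrodes miss, probably through pooling, but the evidence is narrow. In mice, a small signal is only my suspicion, especially as breathing may correlate the noise.

To settle it, I'll keep the lowest concentration, measure ΔF/F over the labeled terminals as one region, and average repeats within each mouse. A real response should exceed solvent and grow with concentration. If we later add a treatment, I'll collect spike dose-response curves before claiming altered receptor sensitivity, since terminal calcium can change independently of firing.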